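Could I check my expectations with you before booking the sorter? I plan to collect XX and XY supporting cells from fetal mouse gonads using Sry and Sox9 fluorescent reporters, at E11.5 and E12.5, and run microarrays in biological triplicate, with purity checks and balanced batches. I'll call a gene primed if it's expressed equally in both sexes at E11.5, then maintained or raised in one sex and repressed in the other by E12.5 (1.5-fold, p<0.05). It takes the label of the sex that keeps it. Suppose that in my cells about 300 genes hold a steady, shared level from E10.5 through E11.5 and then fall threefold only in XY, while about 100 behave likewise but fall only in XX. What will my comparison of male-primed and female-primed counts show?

The arrays measure relative transcript abundance in whichever cells are sorted, so the first question is whether the reporters collect comparable populations. A Sox9 reporter marks the XY lineage after specification and would not serve for XX cells. An Sry promoter reporter, however, can mark supporting precursors in both sexes, because XX cells can activate the transgene without carrying Sry. With that used for XX cells, and purity confirmed, contamination is unlikely to create or conceal threefold changes.

Timing is the other concern. Sry is already active at E11.5, so early XY changes could exclude genes from the shared starting set. These genes, however, remain steady and equal from E10.5 through E11.5, so that baseline really does represent the progenitor state. Their subsequent threefold fall comfortably exceeds the 1.5-fold cutoff in either sex.

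The 300 genes that fall only in XY are retained by XX cells and will be called female-primed. The 100 that fall only in XX will be called male-primed. The comparison should therefore show a female bias of about three to one, or 75% against 25%, with both counts perhaps slightly reduced by missed detections.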